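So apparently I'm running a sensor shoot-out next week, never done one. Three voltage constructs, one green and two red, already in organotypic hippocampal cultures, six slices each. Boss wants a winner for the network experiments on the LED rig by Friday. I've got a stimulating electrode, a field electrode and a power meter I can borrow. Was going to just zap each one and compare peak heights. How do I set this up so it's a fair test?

Compare signal-to-noise for the same physiological response, on the LED rig, at the frame rate your network experiments need. Peak height alone mostly mixes sensor performance with expression, background and how well you stimulated. Agree on the deciding measure with your boss first. I'd use single-trial signal-to-noise at the end of a realistic recording.

Spend the first day on one slice per construct, choosing settings, then freeze them. Use the right filters for each and measure power under the objective, dividing by illuminated area. Match irradiance for the reds if they share an excitation band, but otherwise give each sensor the light it tolerates without rapid bleaching or a changing field response. Keep the objective, binning and region size constant, with 500 to 1,000 frames per second as a starting point.

Interleave constructs across the next two days, matching culture age and bath temperature. Stimulate the Schaffer collaterals with 0.1 ms pulses and record in CA1 stratum radiatum, imaging beside the field electrode. Set the current to give a half-maximal field response in each slice, reducing it if you trigger bursts. Collect ten single shocks 20 seconds apart, a few five-pulse trains at 20 Hz, and interleaved sweeps without stimulation. Finish with illumination lasting as long as a real experiment, then repeat the shocks. Decide beforehand to exclude slices for poor field responses, never for poor optical ones.

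Score drift separately, as the percentage lost during the unstimulated sweeps before filtering, since photostability in laser-lit single cells may not carry over to LED-lit tissue. If either red is a rhodopsin such as Archon1, its recordings may be dim and fade by several percent within seconds, which can exceed the response. An LED excites it weakly, so fading autofluorescence may be responsible, though that's uncertain. Check by imaging an unlabelled slice through each filter set, if you have one spare.

After correcting bleaching, divide response amplitude by baseline noise, using identical filtering and allowing for sensors that dim on depolarization. Also note brightness, ΔF/F, signal lost and whether train responses stay distinct. Plot every slice as one point, since repeated trials aren't independent samples.

With five or six slices each, only large differences will be convincing. If it's close, choose the construct that expresses most reliably, or a red one if you'll need blue light for optogenetics, after checking for blue-light artefacts. Keep Thursday free for analysis and repeats.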